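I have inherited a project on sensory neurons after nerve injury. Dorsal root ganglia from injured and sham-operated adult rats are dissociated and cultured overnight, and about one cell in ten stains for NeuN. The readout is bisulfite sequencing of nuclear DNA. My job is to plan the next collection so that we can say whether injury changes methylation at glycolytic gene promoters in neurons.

Methylation data arise by sampling DNA molecules and counting how many carry a mark at each site. Each cell type therefore contributes according to the genome copies it supplies.

Cell counts can mislead when these same overnight cultures are assayed for oxygen consumption or acidification. The few neurons can dominate both rates, probably because they are so large. For those measurements, I would wash the neurons out of sister wells shortly after plating and assay the remaining cells before bothering with purification.

My readout is nuclear DNA, though. A huge diploid neuron supplies two copies of an autosomal promoter, just as a tiny glial cell does. About nine tenths of a bulk sample really would be non-neuronal, so the usual decision to purify is right.

I will isolate nuclei, label them for NeuN, sort the positive fraction, and check its purity and yield before extracting DNA. Injured and sham samples will go through conversion and sequencing together, with the animal as the unit of analysis.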